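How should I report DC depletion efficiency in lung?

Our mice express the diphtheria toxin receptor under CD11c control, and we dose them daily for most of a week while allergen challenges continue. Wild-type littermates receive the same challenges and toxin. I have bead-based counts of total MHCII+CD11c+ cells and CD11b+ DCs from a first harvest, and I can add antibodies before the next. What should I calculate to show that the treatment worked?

Calculate depletion separately for XCR1+ cDC1s and Mgl2+ cDC2s. With repeated dosing in inflamed lung, CD64+ inflammatory DCs can rise above control levels and completely offset the conventional DCs you remove. They sit inside both of your current gates, so neither count may fall even when depletion is effective.

1. Stain for XCR1, CD11b, Mgl2 (CD301b), CD64 and CD26 alongside your existing markers.
2. Exclude macrophages with a combination of markers. Dropping everything CD64+ would also remove the expanding DCs that you need to count.
3. Gate XCR1+ cDC1s. Divide CD11b+ DCs into CD26-high cDC2s and CD26-low CD64+ inflammatory DCs, then identify Mgl2+ cells among the cDC2s. This split matters most. Draw the boundaries on inflamed controls, because some inflammatory DCs stain weakly for Mgl2.
4. Plot absolute numbers and proportions for every subset next to the totals. For each, depletion = 1 − (mean treated count / mean control count). Your challenged, toxin-treated littermates are the right controls.
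5. Add up the count changes in all non-overlapping subsets, including unclassified cells. The sum equals the change in the parent gate. Conventional DC losses balanced by inflammatory DC gains show that the total is hiding depletion.
6. Confirm that cDC1s, plasmacytoid DCs and alveolar macrophages all fell. If they persist, suspect failed depletion. Interstitial macrophages may be unchanged.

If you see this pattern, describe the mice as having altered DC composition and fewer alveolar macrophages. Assigning a function to one subset takes narrower tools, such as Mgl2-DTR, Bdca2-DTR or Batf3-deficient mice. Examine draining nodes too, since untargeted lung subsets can decline simply because inflammation eases.

The evidence for this offset is limited to one strain, lung model and time point, and precursor recruitment is only a possible explanation. Step 5 will tell you whether the offset occurs in your animals.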